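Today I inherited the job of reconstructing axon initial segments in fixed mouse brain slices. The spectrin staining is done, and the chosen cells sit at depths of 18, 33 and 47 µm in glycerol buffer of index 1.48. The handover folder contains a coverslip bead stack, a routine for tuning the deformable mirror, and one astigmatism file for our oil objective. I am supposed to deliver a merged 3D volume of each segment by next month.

One file for three depths worries me. Tuning leaves higher-order spherical aberration, which grows with depth and makes spots rounder. I could end up with flattened planes that will not stitch. Could I just recalibrate? No, because z error scales inversely with the slope of the width difference, wx − wy, and recalibrating does not steepen it. I need progressively stronger astigmatism.

I will extract my target curve from the bead stack. Then I will simulate spots at each depth d with path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], taking ns as 1.48, ni from the oil bottle and ρ as normalized pupil radius, with NAρ below ns. I must refocus and subtract only our corrected modes. Fitting trial amplitudes with our software will show which reproduces the target at each depth.

At each cell, I will tune the mirror, add its amplitude, and check z against stage steps scaled for focal shift. Then I can record overlapping planes, correct drift and focal shift, and merge, looking for continuous, hollow tubes.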